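Can an experiment outlast its own result? In a simulated gut, a drug carried in oil can drop out of the watery phase minutes after enzyme is added, possibly because digestion products temporarily overwhelm the medium. It later partly returns, disguising the drop.

In mouse testes, deleting an essential gene yields deficient sperm precursors within days. These then die, leaving mainly cells that escaped deletion, so late tissue understates the defect. Different mechanisms produce the same trap, in which continuing change removes the evidence.

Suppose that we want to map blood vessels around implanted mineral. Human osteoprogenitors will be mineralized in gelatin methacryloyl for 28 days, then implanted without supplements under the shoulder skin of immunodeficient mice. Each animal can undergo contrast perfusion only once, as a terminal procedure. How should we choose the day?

This too is a single look at something that turnover may erase. Mineral corresponds to the deficient cells or the dip in drug, and perfusion to the final sample. Waiting for well-developed vessels could leave no mineral to map them against.

The timing is particular to these implants and only lightly documented. Without BMP-2, their mineral is detectable in weeks 1–3 and resorbs after about week 5. Scan a pilot weekly through week 5, and schedule perfusion by week 3, before mineral content falls substantially. Confirm each target by CT before giving contrast. If the vessels need longer to develop, add BMP-2 at implantation so that lasting bone forms.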